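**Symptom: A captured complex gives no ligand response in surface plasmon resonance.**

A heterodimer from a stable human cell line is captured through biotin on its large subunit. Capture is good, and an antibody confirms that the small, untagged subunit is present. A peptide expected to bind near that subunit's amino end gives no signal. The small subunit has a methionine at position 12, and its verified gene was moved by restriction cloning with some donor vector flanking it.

**Possible cause:** Donor bases preceding the gene may shift translation to methionine 12. The product would still assemble and could still bind the antibody while lacking the peptide site.

**Action:** Remove those bases, retaining a Kozak element and the native second residue. Prepare a control deliberately missing residues 1–11. Compare the original, cleaned and control complexes by peptide titration and on a gel resolving 1.2 kDa. Intact subunit should run as one band above the control. This cause is plausible but unproven, so check ambiguous bands by N-terminal sequencing before reporting no binding.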